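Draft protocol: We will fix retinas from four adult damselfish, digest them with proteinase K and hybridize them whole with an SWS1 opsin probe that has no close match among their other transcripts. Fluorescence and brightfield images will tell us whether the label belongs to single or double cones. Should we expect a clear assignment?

Comments: Cross-hybridization is the obvious concern, but this probe has no similar transcript to bind.

You are also putting exposed cells through a digestion, and such treatments can remove whatever is weakly attached. The protease used to harvest heart cells, for instance, probably takes the dish's adhesive coating too. Hybridization apparently removes cones, which is why densities should come from unhybridized retinas.

Your question, however, involves no density. A labelled single cone remains a single cone however many neighbours have gone. Identity is what hybridization is good for, so expect a clear assignment, most likely to single cones.

1. Hybridize as drafted.
2. Photograph matching fluorescence and brightfield fields across the retina.
3. Record which cone type carries the label.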